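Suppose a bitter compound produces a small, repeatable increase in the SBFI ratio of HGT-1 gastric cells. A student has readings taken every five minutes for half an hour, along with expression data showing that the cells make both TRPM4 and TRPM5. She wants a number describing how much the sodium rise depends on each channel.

One would naturally add an inhibitor and attribute the lost signal to its target. Consider what each well actually reports.

Vehicle gives a resting ratio B, and agonist gives B + A. A drug that removes a fraction f of the response while contributing its own signal D gives B + D + (1 − f)A. The apparent inhibition is therefore f − D/A.

In HGT-1 cells with 500 μM TPPO and 3 mM caffeine, D roughly equals A, enough to hide even complete block. Subtracting D assumes independent effects and need not recover inhibition: expect the combination to give about 2A. Nicotine makes D negative, while 9-phenanthrol adds optical interference. Other doses need their own drug-only check.

Eliminate D by silencing each channel separately, with qPCR verification and mock and non-targeting controls. Since transfection might alter B, give each group its own vehicle wells. Then r = R(agonist)/R(vehicle) − 1 = A/B, and fractional inhibition is 1 − r(knockdown)/r(control). Either knockdown can remove half or more, so the fractions need not sum to one.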